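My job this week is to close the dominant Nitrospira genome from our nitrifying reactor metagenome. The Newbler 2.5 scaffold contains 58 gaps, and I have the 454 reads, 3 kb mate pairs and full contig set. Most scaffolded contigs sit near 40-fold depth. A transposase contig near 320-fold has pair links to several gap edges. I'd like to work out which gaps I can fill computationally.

Dividing 320 by 40 suggests about eight copies, so I should let this contig fill several gaps. Dropping it between flanks would be careless, because Newbler can leave hundreds of overlapping bases. Should I require clean overlaps right to the ends, then? No, because each tip could carry flanking DNA from just one of those eight sites. I might close that site and wrongly reject the rest.

I'll take 1,000 bases facing each gap and run BLASTN against everything, on both strands. My provisional filter will be E below 1e-10 and identity over 95%, ignoring sequence outside the alignment. A correctly oriented hit heading into the gap stays even if the repeat's tip disagrees. With no established limit on tip length, I'll inspect those cases and see whether the tips belong beside other gaps.

Once a path connects both sides, the order matters. I'll remove the disagreeing repeat tips first, let the unique flanks supply those bases, and then call the consensus without doubling overlaps. Afterwards I'll check gap estimates and remap the pairs.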